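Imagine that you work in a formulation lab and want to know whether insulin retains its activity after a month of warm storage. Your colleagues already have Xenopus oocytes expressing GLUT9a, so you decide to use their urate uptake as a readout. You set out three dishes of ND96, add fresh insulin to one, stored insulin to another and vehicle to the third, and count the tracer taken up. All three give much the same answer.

Notice that even fresh insulin failed, and that you asked the oocyte's own receptor to work in 2 mM potassium. That is enough to bury a severalfold response. Substitute NaCl for the KCl, mole for mole, throughout hormone exposure and uptake, and keep ND96 dishes for comparison. Resting transport can move too, so each bath needs vehicle and water-injected controls. Subtract background, then calculate both treated over basal and treated minus basal. Once fresh insulin works, compare the samples across doses, remembering that this artificial bath cannot establish potency in patients.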